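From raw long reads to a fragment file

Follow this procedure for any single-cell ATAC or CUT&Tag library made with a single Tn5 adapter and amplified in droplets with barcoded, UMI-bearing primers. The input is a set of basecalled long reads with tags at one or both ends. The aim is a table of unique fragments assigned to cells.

1. Put both tags in the same orientation and reconcile the cell barcodes. Set aside unresolvable pairs, which may be chimeras.
2. Make a histogram of within-read UMI edit distances, expecting around four in five pairs at or near zero. The independent-priming probability, 4^(−L) for length L, fails because a strand's adapters can form a hairpin, probably letting it copy its own tag.
3. Set the match threshold between the peaks, where few pairs shuffled within a cell qualify. Demanding identity misses nearly 40% of true 12-base copies at 2% error.
4. Retain matched, unmatched and single-barcode reads. Matches are normal and supply about half the usable data.
5. Correct UMIs against each other only in matched reads, since only these contain two readings of one tag.
6. Verify that matches have varied UMIs and align once, because tag copying does not duplicate the insert.
7. Collapse duplicates by cell and insertion coordinates, since repriming can add UMIs.
8. Log the class proportions. Evidence is limited to one platform, and primer concentration, fragment length or cycling may shift them.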